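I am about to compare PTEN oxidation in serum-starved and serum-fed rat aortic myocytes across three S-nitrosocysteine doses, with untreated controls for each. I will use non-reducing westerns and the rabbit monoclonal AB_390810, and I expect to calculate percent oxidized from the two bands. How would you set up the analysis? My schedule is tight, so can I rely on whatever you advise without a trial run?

You can rely on this much: that antibody detects oxidized PTEN poorly in these cells, so your percentage will read low. DTT restores the reduced band, whereas ascorbate does not, suggesting a disulfide. The error's size is unknown, so apply no correction factor.

Complete recovery in your samples needs checking, but within the real experiment. Run each lysate with and without DTT, normalized to total protein. Where the summed bands fall short and DTT restores control levels, report reduced-band loss relative to untreated cells, measured without DTT, as your oxidation index.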